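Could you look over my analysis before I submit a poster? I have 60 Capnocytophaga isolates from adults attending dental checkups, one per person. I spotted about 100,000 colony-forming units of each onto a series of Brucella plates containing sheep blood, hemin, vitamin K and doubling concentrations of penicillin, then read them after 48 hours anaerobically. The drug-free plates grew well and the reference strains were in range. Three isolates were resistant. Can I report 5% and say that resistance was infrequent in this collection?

Yes, you can. A low penicillin resistance rate in anaerobically grown Capnocytophaga deserves suspicion when it comes from gradient strips. Those tend to read minimum inhibitory concentrations (MICs) too low, so resistant isolates pass as susceptible, and the susceptible group needs retesting by agar dilution. Your penicillin, however, was in the agar at doubling concentrations. That is agar dilution, so every isolate already has a reference result and there is no strip bias to investigate.

Go ahead with the ordinary analysis. Divide 3 by 60 to get 5%, and attach a binomial confidence interval. The Wilson 95% interval is about 2% to 14%. State the medium, inoculum, incubation conditions and breakpoint, and mention that your controls were satisfactory. Show the MIC distribution if there is room.

The poster can read: "Penicillin resistance was infrequent in this collection, occurring in 3 of 60 isolates by agar dilution (5%, 95% confidence interval 2% to 14%)." You need no further testing to support that statement.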